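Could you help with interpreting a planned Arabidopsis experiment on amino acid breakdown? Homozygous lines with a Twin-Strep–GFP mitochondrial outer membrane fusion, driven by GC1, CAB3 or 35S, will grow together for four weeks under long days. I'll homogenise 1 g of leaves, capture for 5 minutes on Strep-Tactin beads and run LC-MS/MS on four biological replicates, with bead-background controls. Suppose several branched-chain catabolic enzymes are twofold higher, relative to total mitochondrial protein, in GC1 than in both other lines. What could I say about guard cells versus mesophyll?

GC1 tags guard cell mitochondria, CAB3 tags those of mesophyll, and 35S samples the leaf broadly. Since mesophyll supplies much of a leaf's mitochondrial material, agreement between CAB3 and 35S, with GC1 standing apart, is the pattern expected of a guard cell feature. Normalising to mitochondrial protein allows for the smaller GC1 yield, and your bead controls identify nonspecific binding.

Could the fusion itself create the difference? It would have to raise these enzymes selectively in the GC1 line. All three lines carry the same fusion, however, and every specifically captured mitochondrion bears it, so general effects of tagging are shared. Expression levels will differ, but CAB3 and 35S are strong promoters too, and any burden on plant growth should be smallest with GC1, which expresses in few cells. The tag also sits on the outer surface, whereas these enzymes work in the matrix. It is an unlikely explanation for a coordinated twofold rise in one pathway, particularly in plants grown together.

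With consistent replicates, you could say that guard cell mitochondria devote about twice as much of their protein to these branched-chain catabolic enzymes as mesophyll mitochondria do under your conditions. That suggests a greater capacity for breaking down leucine, isoleucine or valine per unit of mitochondrial protein in guard cells.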